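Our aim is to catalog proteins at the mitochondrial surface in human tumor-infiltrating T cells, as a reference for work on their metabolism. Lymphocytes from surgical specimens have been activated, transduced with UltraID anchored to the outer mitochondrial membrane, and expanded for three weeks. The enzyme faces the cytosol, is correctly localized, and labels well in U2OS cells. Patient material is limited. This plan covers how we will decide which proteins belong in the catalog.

A catalog made quickly with the U2OS conditions could omit real residents and consist largely of endogenous carboxylases and proteins that stick to beads. The reason is that 50 µM biotin for 10 minutes can fall below detection in expanded primary human T cells. Our provisional condition will instead be 500 µM for 16 hours at 37°C.

1. We will use sorted, reporter-positive cells from cultures transduced at around 20% to limit overexpression. Untransduced cells and cytosolic GFP-UltraID cells from the same specimen will share their activation history.

2. Growth medium will contain its normal biotin throughout. Withdrawal could stress the cells whose metabolism we hope to describe, so controls will account for background.

3. A small pilot will expose each population to no added biotin, 50 µM or 500 µM, for either 2 or 16 hours. This check matters because the starting values have a narrow basis and may not suit this anchor or tumor-derived cells. The stock will be aqueous to avoid adding DMSO.

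4. Cells will be washed extensively, lysed and examined by streptavidin blot. A condition passes if the anchored enzyme gives signal well above its unsupplemented lane, with a pattern distinguishable from the cytosolic control. Viability, CD69 and cytokine secretion must also be preserved.

5. The passing condition with the least biotin and time will be used for bead capture and mass spectrometry. Washing is again essential, as residual biotin blocks the beads.

6. Proteins will qualify through enrichment over the controls, provided that known outer membrane residents are also enriched. We will repeat the screen and distinguish recurring hits from those seen once.

An overnight catalog will include anything labeled during those 16 hours, including passing visitors. Any follow-up on restimulation will therefore use separate cultures labeled for consecutive periods of about 2 hours, with whole-cell protein measurements to identify changes in abundance.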